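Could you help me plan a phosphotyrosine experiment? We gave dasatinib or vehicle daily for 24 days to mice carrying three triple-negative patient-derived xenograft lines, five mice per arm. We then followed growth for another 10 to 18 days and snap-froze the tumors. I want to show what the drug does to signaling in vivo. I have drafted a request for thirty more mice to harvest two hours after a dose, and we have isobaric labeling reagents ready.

Tumors exposed to dasatinib for weeks can keep reduced phosphorylation of Src family kinases and their substrates for one to three weeks afterward, although the drug leaves plasma within hours. Your harvests fall in that window, so hold the animal request and profile what you have. I would expect a decrease.

1. List each tumor's size and days since dosing. Confirm that freezing was immediate, because ischemia changes phosphotyrosine.
2. Digest and label the samples, keeping each line's treated and vehicle tumors in one multiplex. Enrich with phosphotyrosine antibodies and then metal affinity.
3. Run the immunoprecipitation supernatant and use its channel medians to correct loading. Centering on the phosphopeptides could remove the widespread drop you are seeking.
4. For every site, compute log2(treated intensity / mean vehicle intensity) within its line, since baselines vary widely. Test across lines, apply Benjamini–Hochberg correction, and check that all three agree in direction.
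5. See whether Src family sites fall together with tensin, annexin, protein kinase C delta, CDCP1 and delta-catenin. Submit the decreased phosphoproteins to kinase enrichment.
6. Check that DDR1 and ephrin receptors, which dasatinib also inhibits, fall too. Tumors given an unrelated drug, if you have any, should look different. Examine size, protein abundance and immune content as alternative explanations.

Include tumors that grew back. They can show the same suppression, which is also why suppression cannot prove that growth depends on Src. Bulk RNA sequencing is no shortcut, as it may reveal no common response in tissue with a clear phosphorylation change.

The evidence for persistence is narrow, so let your own ratios tell you how large and lasting it is. New mice become worthwhile if you need to separate continued inhibition from a lasting tissue change, which takes scheduled harvests and tumor drug levels.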